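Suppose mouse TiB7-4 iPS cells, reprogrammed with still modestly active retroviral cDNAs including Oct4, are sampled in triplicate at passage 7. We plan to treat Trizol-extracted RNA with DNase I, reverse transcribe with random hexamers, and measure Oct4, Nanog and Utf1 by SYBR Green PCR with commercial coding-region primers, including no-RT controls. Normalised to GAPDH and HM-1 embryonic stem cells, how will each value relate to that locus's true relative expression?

Coding-region primers amplify Oct4 transcripts from both the endogenous locus and the retroviral cDNA. Could the viral share be negligible? That would require silencing, but these vectors are still active, and HM-1 cells have no equivalent contribution. DNase and no-RT controls only address contaminating DNA, whereas this is real RNA. Nanog and Utf1 are not in the standard reprogramming cocktail, so their transcripts should be endogenous.

Nanog and Utf1 values should therefore track their loci, while Oct4 will overestimate endogenous expression by an amount this assay cannot determine. To measure that locus, use primers in an untranslated region absent from the vector.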